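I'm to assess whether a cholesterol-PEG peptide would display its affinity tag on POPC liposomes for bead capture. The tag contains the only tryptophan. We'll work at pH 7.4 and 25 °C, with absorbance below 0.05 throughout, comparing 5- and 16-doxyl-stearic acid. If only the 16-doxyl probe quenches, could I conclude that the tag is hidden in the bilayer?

Inner filtering is too slight at that absorbance to concern me. But I'd be locating one thing by its contact with another that can move. Contact tells me that they met, and a reporter on a flexible chain can meet things far from its assigned position. Here the 16-doxyl group probably snorkels to the interface, so an exposed tag could appear 1–2 nm too deep, and I'd discard a usable construct.

No, then: this pattern can come from a surface tryptophan and yields no depth. Snorkeling doesn't fully explain a silent 5-doxyl, so I'll check probe incorporation too.

I'll titrate acrylamide with and without liposomes, exciting at 290 nm, and include an untagged peptide. Burial should sharply cut the quenching constant, whereas a surface residue can keep about 60–100%. I'll also compare spectra, expecting brighter, bluer emission if it's buried. Since free peptide looks exposed too, I'll confirm binding with di-8-ANEPPS-labelled liposomes. If the peptide binds, stays accessible and emits near 350 nm, I'll place its tryptophan at the surface and keep the construct.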